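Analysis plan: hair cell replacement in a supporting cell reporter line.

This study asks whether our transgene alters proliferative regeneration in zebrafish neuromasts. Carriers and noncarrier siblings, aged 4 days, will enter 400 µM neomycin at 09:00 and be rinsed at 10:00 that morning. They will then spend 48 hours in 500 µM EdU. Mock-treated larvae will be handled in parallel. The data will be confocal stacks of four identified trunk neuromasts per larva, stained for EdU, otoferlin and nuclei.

The customary analysis counts hair cells labeled during recovery, and its weakness is that it cannot see DNA synthesis completed before washout. After prolonged damage, such as 24 hours of gentamicin, this may hide the entire regenerative increase, and EdU is better given alongside the drug.

Here the exposure lasts one hour. The proliferative peak, roughly 12 to 21 hours after injury, will arrive that night with the larvae already in EdU. We will therefore label during recovery as scheduled and proceed as follows.

1. We will fix a subset of every group shortly after rinsing. Mock-treated larvae will supply starting hair cell numbers, which matter because neuromasts tend to regrow to their original size. Treated larvae will show whether damage was comparable between genotypes.
2. We will fix the remainder at 48 hours and code the stacks so that the scorer knows neither genotype nor treatment.
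3. The scorer will work through each stack, recording all otoferlin-positive cells and those with an EdU-positive nucleus. The four neuromasts will be averaged to give one value of each count per larva.
4. We will calculate net regeneration as each larva's final hair cell count minus its group's mean after rinsing. This estimate does not depend on EdU.
5. We will verify that treated noncarriers have more labeled hair cells than mock-treated noncarriers, which acquire some through ordinary growth. Genotype comparisons will depend on passing this check.
6. We will model labeled counts by genotype, treatment and their interaction. The interaction, reported with its confidence interval, will estimate how much the transgene changes the response to damage.
7. If carriers show a deficit, we will follow a fixed pulse with one-day and two-day chases and stain for cleaved caspase-3. A gap that widens with time may reflect death of new cells.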